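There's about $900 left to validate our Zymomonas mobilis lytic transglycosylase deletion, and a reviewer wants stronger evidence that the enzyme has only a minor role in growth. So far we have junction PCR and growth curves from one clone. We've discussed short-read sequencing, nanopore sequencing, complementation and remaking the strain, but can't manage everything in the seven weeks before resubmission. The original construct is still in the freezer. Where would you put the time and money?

I'd remake the strain now and nanopore sequence the existing mutant and its parent. Near-normal growth could hide a suppressor or a surviving gene copy, and Zymomonas can retain wild-type copies despite correct junctions. Rebuilding comes first because some wall hydrolase mutants improve with passage without any detectable mutation, though yours may not.

This week, run a PCR inside the deleted region, with the parent as a positive control. Allow about $300 for sequencing, and check for reads from the gene, duplications and insertion sequences, which long reads resolve well.

Spend about $250 on three independent deletions, including any tiny colonies, checked by both PCRs and frozen immediately. Passage them and the parent at least five times, then compare growth and morphology of early stocks, late stocks and your old clone in triplicate. Near-normal growth in all the fresh isolates is your strongest argument. If a defect fades, report both states with passage numbers and base your claim on the earliest.

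Reserve the rest for short reads if the clones disagree or rebuilding stalls. Skip complementation unless a clear defect appears, since there is otherwise little to rescue.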